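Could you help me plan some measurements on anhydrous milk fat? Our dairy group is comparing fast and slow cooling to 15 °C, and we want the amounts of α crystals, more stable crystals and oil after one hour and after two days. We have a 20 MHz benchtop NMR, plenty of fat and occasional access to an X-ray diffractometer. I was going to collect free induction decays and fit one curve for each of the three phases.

Give the stable crystals more than one curve. A single damped sinc tends to leave β/β′ signal that the α Gaussian takes up, potentially inventing a fifth of the total as α and making a softened fat look α-dominated.

1. In replicate tubes, acquire roughly 100 µs of FID, then CPMG echoes until the oil has decayed.
2. Restrict α to exp[−½(t/T)²], with 20 evenly spaced T values from 11 to 13 µs.
3. Represent β/β′ by exp[−½(Bt)²]·sin(At)/(At), with 40 evenly spaced A values from 0.145 to 0.190 rad/µs, together with 100 log-spaced exponentials from 17 to 45 µs.
4. Add 100 log-spaced exponentials each for semisolid (50 µs–2 ms) and oil (2 ms–1.2 s).
5. Fix B by minimising residuals for well-aged fat, starting around 0.060–0.067 µs⁻¹.
6. Fit the amplitudes by non-negative least squares and normalise the class totals, listing semisolid separately.

These windows come from cocoa butter, so spend your diffraction time checking early and aged milk fat samples. Expect semi-quantitative fractions, with β and β′ unresolved.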